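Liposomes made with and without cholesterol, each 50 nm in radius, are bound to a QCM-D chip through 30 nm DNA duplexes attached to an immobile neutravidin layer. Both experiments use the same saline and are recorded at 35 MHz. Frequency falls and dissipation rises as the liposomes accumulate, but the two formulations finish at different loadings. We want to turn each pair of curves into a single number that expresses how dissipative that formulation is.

Begin with coverage, θ. The frequency response of tethered spheres is proportional to it:

|Δf| = kθ.

Each sphere also disturbs the oscillating liquid around its neighbors, even at low coverage, so the losses do not simply add. Approximately,

ΔD = cθ^0.85.

This exponent is empirical and is best supported for coverages of about 0.03–0.5. Substituting θ = |Δf|/k gives

ΔD = a|Δf|^0.85, where a = c/k^0.85.

Coverage has dropped out of a, making it the number we want. By contrast,

ΔD/|Δf| = a|Δf|^−0.15.

The familiar ratio thus gains about 40% for each tenfold drop in loading. It has no observed plateau, so a linear intercept depends on which stretch was fitted.

Taking logarithms supplies the estimator:

ln a = mean(ln ΔD − 0.85 ln |Δf|).

Apply it to binned binding data well above noise, zeroed just before liposome addition. First verify that both log–log slopes are near 0.85. Unequal exponents give prefactors with different units, in which case compare ΔD at equal |Δf|. Otherwise, report a with its exponent, units and range.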